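A protein paired with itself is far likelier to be a true interaction than two different proteins picked at random. A predictor that fills its shortlist with self-pairs therefore looks impressively accurate while finding hardly any new partners. A fair contest compares predictors on the same kind of pair.

More broadly, unequal shares of a score-boosting trait can decide a comparison that was meant to be about something else.

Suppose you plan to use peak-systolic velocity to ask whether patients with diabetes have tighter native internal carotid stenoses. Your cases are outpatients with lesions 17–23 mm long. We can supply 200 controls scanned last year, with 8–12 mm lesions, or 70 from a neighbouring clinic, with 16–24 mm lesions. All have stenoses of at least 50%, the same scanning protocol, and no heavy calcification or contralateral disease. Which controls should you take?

The larger set offers precision, but it resembles judging a list of self-pairs against a list of mixed pairs. Velocity is the score, and length is the possible boost. Although resistance would suggest slower flow, lesions from about 7 mm upward can show faster jets as they lengthen. At 6 mm², expect around 0.5 m/s more at 20 mm than at 10 mm. The cause is unknown, but that gap could be mistaken for tighter disease in diabetes.

Take the smaller set, whose lengths resemble those of your cases. Since length is continuous, unlike pair type, also record it for every lesion, covering the entire narrowing in its longest diastolic view. Model velocity against length divided by area before translating it into tightness. This effect is not found everywhere, so check in controls with reference areas whether velocity rises with length at similar area, and see whether the diabetes difference survives among closely length-matched patients.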